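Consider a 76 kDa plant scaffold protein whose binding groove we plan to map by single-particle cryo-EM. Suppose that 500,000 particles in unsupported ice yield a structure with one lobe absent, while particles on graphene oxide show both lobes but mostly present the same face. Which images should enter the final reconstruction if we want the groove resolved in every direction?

A quick verdict that all 500,000 particles lack the lobe would confuse an average with its members.

Each image supplies one central slice of the molecule's Fourier transform, so even resolution requires well-spread views of whole molecules. Let G(v) count intact graphene oxide particles in view v. Of N unsupported particles, let a fraction f be intact, with a share p(v) of those in that view. The available coverage is

C(v) = G(v) + N × f × p(v).

Where G(v) approaches zero, the second term provides nearly everything. For human kinesin-binding protein, f is around 0.2 and the views are complementary. The same fraction here would mean 100,000 particles, but neither property is established for other proteins.

Because that minority is divided among many views, its classes are small and easily swamped. Therefore, return to the entire stack, exclude the dominant one-lobed classes and reclassify in 2D with more classes. Retain sharp two-lobed averages, however small. If they fill gaps in G(v), merge both intact sets, checking directional resolution and the lobe's density. If gaps persist, trade some signal for coverage with a 30–35° tilt trial.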